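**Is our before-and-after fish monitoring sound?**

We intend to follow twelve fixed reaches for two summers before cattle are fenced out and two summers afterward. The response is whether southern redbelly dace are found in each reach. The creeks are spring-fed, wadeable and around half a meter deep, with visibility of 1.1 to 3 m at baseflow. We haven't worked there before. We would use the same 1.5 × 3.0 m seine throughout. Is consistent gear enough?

**Best answer:** No. Consistent gear can still miss fish, and in a fixed-site design those misses look like disappearances and recolonizations. In creeks of this kind, a snorkeler typically detects dace two to three times as often as your size of seine.

Nor is the net immune to changing clarity. Both methods detect fish less often in murkier water, so if fencing clears the creeks, better detection could pass for recovery. Snorkeling may hold its advantage down to about 1 m visibility, although support at that end is sparse.

Take a horizontal Secchi reading on every visit. Above 1 m, snorkel 100–200 m upstream through all wadeable habitat at about 2 m per minute, between 0800 and 1800 hours. At 1 m or less, use capture. Because these creeks are new to you, seine some reaches as well, particularly the cloudiest.

One workable way to allow for misses is two visits each summer and an occupancy model whose detection terms include method, clarity and depth. Make snorkeling your main method from the first baseline summer.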